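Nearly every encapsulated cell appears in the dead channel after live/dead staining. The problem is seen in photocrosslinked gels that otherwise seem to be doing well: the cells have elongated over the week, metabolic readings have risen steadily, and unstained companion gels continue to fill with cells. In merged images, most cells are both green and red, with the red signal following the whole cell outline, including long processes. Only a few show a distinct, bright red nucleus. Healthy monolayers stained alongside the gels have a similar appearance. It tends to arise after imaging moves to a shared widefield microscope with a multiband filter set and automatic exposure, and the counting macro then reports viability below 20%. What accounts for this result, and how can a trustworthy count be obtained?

The red signal is almost certainly green calcein fluorescence bleeding into the dead channel, and the cultures are probably healthy. Ethidium homodimer and propidium iodide bind nucleic acids, so dead cells show bright red nuclei. Red that traces the entire green cell, even in healthy monolayers, points to the optics. The few cells with distinct red nuclei are the dead ones.

A multiband filter passes both emission colors, so calcein can reach the red image whenever it is also excited. Automatic exposure then amplifies that faint leak, especially in fields with few dead cells, and the macro counts it as death. To confirm this, image a sample stained with calcein alone. Red cell outlines cannot then be coming from the dead stain.

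Acquire the channels sequentially with separate single-band filter sets, such as FITC and Texas Red. If the multiband set must stay, switch on only one excitation band at a time and add a red emission filter if possible. Turn off automatic exposure and display scaling. Set the red exposure on a gel killed with 70% ethanol for 30 minutes, then rinsed and stained, so that nuclei are bright but unsaturated. Check that the calcein-only sample looks dark in red, and save those settings for every session. Reducing calcein AM to 0.5 to 1 µM also helps if the green is very bright.

Have the macro count only nucleus-sized red objects above a fixed threshold set from those controls. Adding Hoechst gives a better total, because intertwined cells are hard to separate: viability is then the fraction of nuclei without dead stain. Sample several depths in at least three gels, and check a few fields by hand. If the leak persists, use sequential confocal imaging or simply omit calcein and count with the two nuclear dyes.

Discard the current viability figures. Unsaturated raw images may still give a provisional estimate if the distinct red nuclei are recounted manually.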